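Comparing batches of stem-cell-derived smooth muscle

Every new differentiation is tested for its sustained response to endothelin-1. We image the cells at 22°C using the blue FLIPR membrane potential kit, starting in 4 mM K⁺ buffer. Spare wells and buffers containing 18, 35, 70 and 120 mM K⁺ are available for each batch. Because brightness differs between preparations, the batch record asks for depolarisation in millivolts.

1. Record baseline, F0, then each high-K⁺ plateau, F, subtracting background from both. Wait about 30 seconds, as the dye settles slowly. Swap Na⁺ for K⁺ and match dye and quencher, so that osmolarity and staining stay steady.
2. For every batch, fit a straight line with an intercept to ln(F/F0) versus ln(K/4). Leave out anything at or below 10 mM, where cells stray from the Nernst relation. This avoids guessing Goldman-Hodgkin-Katz permeabilities, which can make responses look too small.
3. Reverse the slope's sign to obtain the dye's apparent charge, z, and look for about −0.7. This check matters most, because the method needs K⁺ to set the voltage, and even familiar lines such as HEK may fail that condition.
4. Hold any batch with |z| well short of 0.6 until it has been checked electrically, ideally by perforated-patch clamp during imaging. Cells that respond weakly to K⁺ can yield estimates double the truth or worse.
5. Recheck the voltage axis if |z| is 1 or higher, because depolarisations are probably being understated.
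6. For accepted batches, enter ΔV = (25.4 mV/|z|) × ln(F/F0) for endothelin-1. Accuracy near 10% is attainable in K⁺-dominated cells, but it has had little testing, so label values as estimates until compared with voltage clamp.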